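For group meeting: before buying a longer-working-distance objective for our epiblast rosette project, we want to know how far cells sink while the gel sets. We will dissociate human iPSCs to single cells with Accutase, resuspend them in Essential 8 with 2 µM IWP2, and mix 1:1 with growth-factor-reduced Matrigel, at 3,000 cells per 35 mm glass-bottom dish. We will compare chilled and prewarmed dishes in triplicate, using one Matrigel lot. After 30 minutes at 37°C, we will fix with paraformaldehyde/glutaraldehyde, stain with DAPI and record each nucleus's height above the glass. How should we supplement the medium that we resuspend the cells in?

Our reflex with Accutase-dissociated human iPSCs is to add a ROCK inhibitor such as Y-27632, since losing cell contacts triggers actomyosin hypercontraction and kills many of them. That practice comes from needing live cells the next morning. Blebbing can start within minutes, but death and fragmentation mostly take hours, and we fix at thirty minutes. Provided we go straight from dissociation to mixing, even a cell destined to die should still give us one countable nucleus.

Could blebbing itself alter how far they fall? Settling depends on cell size, the density difference from the surrounding liquid, and how long that liquid takes to gel. Blebs rearrange the surface with little change in volume or buoyant mass, so any effect on drag should be small beside the steep thickening of Matrigel as it warms. Active migration will contribute very little in half an hour. Our heights should therefore carry over to later cultures that do contain inhibitor.

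We might also want albumin or an anti-clumping additive, because Essential 8 is low in protein and aggregates sink faster than single cells. However, the Matrigel brings several milligrams of protein per millilitre, and 3,000 cells per dish gives them few chances to meet. Anything that thickened the medium would actually change the settling we want to measure. IWP2 acts on Wnt secretion and has no plausible mechanical effect this quickly, so it can stay to match our rosette recipe.

That leaves whether a half-strength gel needs help holding the cells in place. A 1:1 mixture is soft but normally sets, using one lot keeps its concentration constant between chilled and prewarmed dishes, and the glutaraldehyde guards against the gel loosening as it can in paraformaldehyde alone.

We will resuspend in Essential 8 with 2 µM IWP2 as written and add nothing further. We are confident that survival supplements would not shift the heights enough to affect which objective we buy.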